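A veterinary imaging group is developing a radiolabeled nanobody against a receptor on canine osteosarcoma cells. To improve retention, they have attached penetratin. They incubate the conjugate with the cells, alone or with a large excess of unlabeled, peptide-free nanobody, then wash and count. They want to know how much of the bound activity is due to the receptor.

Each count is receptor binding, S, plus background, N. Suppose the competitor removes a fraction f of S and an amount D of background. Then:

Total = S + N

Blocked = (1 − f)S + N − D

Total − blocked = fS + D

Ordinary subtraction assumes D is zero, but even peptide-free nanobody can reduce a penetratin conjugate's binding to receptor-negative cells. Since D inflates the difference and incomplete competition shrinks it, the difference is neither a floor nor a ceiling for S.

To estimate D, run receptor-negative cells, ideally a knockout of the canine line, both with and without competitor. Match cell amount, concentrations, time and temperature. In percent of added activity:

S ≈ (total − blocked) on positive cells − (total − blocked) on negative cells.

Propagate all four errors. The derivation requires f near one and similar backgrounds, which predicts equal blocked values. If the positive line's remains higher, titrate competitor on both lines and call S approximate.

This correction rests on limited evidence and is unvalidated, so verify that your negative cells lack even trace receptor.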